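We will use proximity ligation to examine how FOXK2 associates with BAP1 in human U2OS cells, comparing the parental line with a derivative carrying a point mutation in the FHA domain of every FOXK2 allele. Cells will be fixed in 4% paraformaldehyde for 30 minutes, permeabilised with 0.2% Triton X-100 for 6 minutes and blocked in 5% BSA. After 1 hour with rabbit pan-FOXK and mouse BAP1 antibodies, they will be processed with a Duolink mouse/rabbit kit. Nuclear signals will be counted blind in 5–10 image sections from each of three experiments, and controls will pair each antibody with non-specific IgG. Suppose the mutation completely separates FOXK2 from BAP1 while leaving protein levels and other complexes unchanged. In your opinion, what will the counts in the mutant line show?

The rabbit antibody is pan-FOXK, so it recognises FOXK1 as well as FOXK2. This matters because FOXK1 is also a nuclear protein expressed in U2OS cells, and it associates with BAP1 through its own FHA domain. The mutation leaves those complexes intact, and proximity ligation will produce the same kind of spot whichever paralogue the antibody has bound.

I therefore expect the mutant line to retain nuclear signals clearly above the IgG controls, despite complete loss of FOXK2–BAP1 association. Counts will probably fall, but by how much depends on the relative abundance of the two complexes and the antibody's affinity for each paralogue. If FOXK1 dominates, the decrease could be hard to detect. Blind counting and IgG controls cannot resolve this, because the remaining signal is real, and it could be misread as FHA-independent binding by FOXK2.

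Use a FOXK2-specific antibody validated in FOXK2-depleted cells, or deplete FOXK1 in both lines. The mutant's counts should then approach background.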